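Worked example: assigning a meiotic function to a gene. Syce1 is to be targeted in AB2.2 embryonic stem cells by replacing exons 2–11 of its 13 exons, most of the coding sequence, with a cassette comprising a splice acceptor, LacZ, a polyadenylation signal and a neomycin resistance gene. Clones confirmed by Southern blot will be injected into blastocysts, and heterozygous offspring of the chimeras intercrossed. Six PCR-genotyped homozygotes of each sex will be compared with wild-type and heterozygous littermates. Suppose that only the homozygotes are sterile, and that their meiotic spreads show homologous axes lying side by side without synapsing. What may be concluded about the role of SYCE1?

The allele retains exon 1 and the last two exons, so one might ask whether a partial protein survives. However, most of the coding sequence is gone, and the splice acceptor and polyadenylation signal divert and terminate transcription within the cassette. A functional remnant is very unlikely, and fertile heterozygotes argue against a dominant interfering product. The allele can reasonably be treated as a null.

Because the axes form and align, the defect lies in the following step, which joins them. We conclude that SYCE1 is required for synapsis and fertility in both sexes, but is dispensable for axis formation and homologue alignment, consistent with a role in assembling the synaptonemal complex's central element.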